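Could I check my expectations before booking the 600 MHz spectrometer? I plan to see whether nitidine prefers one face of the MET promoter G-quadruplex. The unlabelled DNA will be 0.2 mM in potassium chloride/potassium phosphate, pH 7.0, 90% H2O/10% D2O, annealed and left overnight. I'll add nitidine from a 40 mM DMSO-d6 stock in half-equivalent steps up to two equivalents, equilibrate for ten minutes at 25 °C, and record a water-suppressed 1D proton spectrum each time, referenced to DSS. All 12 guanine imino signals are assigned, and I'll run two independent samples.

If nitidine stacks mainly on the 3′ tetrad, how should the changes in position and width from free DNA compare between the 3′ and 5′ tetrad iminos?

Each addition delivers DMSO as well as nitidine, so the solvent's effect needs sizing. Two equivalents is 0.4 mM ligand, a hundredfold dilution of the stock, giving about 1% DMSO at the end and 0.25% per step. Altering the fold of a potassium-stabilised quadruplex generally takes far more cosolvent. At 1%, imino shifts should be roughly 0.01 ppm or less, whereas stacking typically produces a tenth to several tenths of a ppm. Dilution is also only 1%, and the deuterated solvent adds no troublesome proton signal. Provided the lock stays on D2O, DMSO should not imitate face-selective binding.

Nitidine itself is a flat cation with limited water solubility, so it can self-associate or occupy weaker sites once the preferred one fills. This could blur the comparison near two equivalents, but should matter much less at half and one equivalent, where DNA is available to take it up. It could also associate with anionic DSS, although any resulting reference error would move all peaks equally and leave the difference between faces intact.

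The remaining components are suitable. Potassium maintains the fold, pH 7.0 and 25 °C preserve the hydrogen-bonded imino signals, and ten minutes is ample for ordinary end stacking.

If nitidine stacks mainly on the 3′ tetrad, those four iminos should show larger and earlier shifts, usually upfield from ring currents, and generally more broadening than the 5′ iminos. The 5′ signals should stay comparatively sharp and near their free positions, apart from smaller changes and possible secondary binding late in the titration. Fast exchange will give progressively moving peaks, intermediate exchange will broaden or erase them, and slow exchange will replace free peaks with separate bound peaks that may be sharp. The plan is sound as written, with the clearest comparison at 0.5 to 1 equivalent.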